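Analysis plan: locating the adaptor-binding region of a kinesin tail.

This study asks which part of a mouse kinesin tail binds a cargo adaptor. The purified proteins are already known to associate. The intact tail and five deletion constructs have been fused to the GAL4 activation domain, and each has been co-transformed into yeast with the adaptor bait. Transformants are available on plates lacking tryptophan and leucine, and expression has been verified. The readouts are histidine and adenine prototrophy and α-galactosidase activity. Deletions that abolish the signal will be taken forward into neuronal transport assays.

The binding region will be inferred from constructs that give no signal, so the map depends on the false-negative rate. A genuine interaction may switch on the reporters in only about 5–20% of colonies, even with verified expression. At 10%, six colonies would all be blank about half the time, and a dispensable segment could appear essential. Our endpoint will therefore be the fraction of individually tested colonies that respond. Colonies will never be pooled, since mixing conceals that fraction.

**Sample size.** We will first test 100 colonies carrying the intact tail. Each deletion will also receive 100, or more if the parent fraction p demands it under n ≥ ln(0.05)/ln(1 − p), the condition for a 95% chance of catching a responder. Bait with empty prey vector and each prey with empty bait vector will receive equal numbers and identical handling.

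**Measurement.** Every colony will be lightly patched onto two grids. One will select only for the plasmids, while the other will also lack histidine and adenine and contain X-α-Gal. All grids will be read on day four. The numerator will be blue, growing patches, and the denominator will be viable colonies.

**Decisions.** Each construct will be compared with its controls using a two-sided Fisher's exact test, and borderline counts will prompt further sampling. An excess that repeats in a fresh transformation will count as an interaction, however many patches stay blank. Zero counts will be reported as "not detected", with an approximate 95% upper limit of 3/n. Low-frequency positives will be checked by pull-down of bacterially expressed proteins.

**Limits.** Evidence for such low fractions is confined to one protein pair and its fragments in one vector system, which is why we measure our parent first. The statistical checks are safeguards rather than validated cutoffs, and fractions will not be used to rank affinity.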